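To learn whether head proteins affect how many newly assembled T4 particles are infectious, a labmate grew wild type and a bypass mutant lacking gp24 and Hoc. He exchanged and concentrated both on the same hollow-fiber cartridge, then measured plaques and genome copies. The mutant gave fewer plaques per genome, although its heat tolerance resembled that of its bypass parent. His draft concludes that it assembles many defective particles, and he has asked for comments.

The preparation could have created those defective particles. Pumped filtration can inactivate T4 missing both proteins, and heat tolerance does not predict this. Identical handling therefore does not make the comparison fair. He should exchange fresh lysates of both strains by gravity size exclusion, collect the void peaks, and remeasure plaques per genome. Since this fragility is only thinly documented, he should also compare total infectious phage, titer multiplied by volume, before and after pumping aliquots, with unpumped controls. Until then, the assembly claim is unsupported.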